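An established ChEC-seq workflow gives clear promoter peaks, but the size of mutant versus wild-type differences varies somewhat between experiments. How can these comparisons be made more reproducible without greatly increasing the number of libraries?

Process mutant and wild type side by side in every experiment, and compare them within each batch. Variation in digestion is the likeliest cause, and pairing cancels much of it without extra libraries.

- Standardize the cleavage. Fix cell number, digitonin lot, calcium concentration and temperature, and stagger starts so that every tube gets identical timing. Choose a time before signal plateaus, often 30 to 60 seconds, and check digestion before making libraries.
- Match the cultures. Harvest at the same density, around OD600 0.5 to 0.7, after the same number of doublings, and check fusion levels by western blot.
- Normalize consistently. Add a fixed amount of foreign spike-in DNA per cell with the stop buffer, aiming for a few percent of reads. This preserves global changes and corrects for recovery, though not for digestion.
- Model the batch. Count reads over one fixed peak set and use DESeq2 or edgeR with batch and genotype in the design.

Three or four independent pairs at one time point are a better investment than a time course for each strain. If timing remains noisy, pool two or three parallel digestions per culture into one library.

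Start by plotting your existing log2 fold changes against each other. A uniform offset suggests normalization, compression at strong peaks suggests overdigestion, and shifts in particular gene groups suggest culture conditions.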